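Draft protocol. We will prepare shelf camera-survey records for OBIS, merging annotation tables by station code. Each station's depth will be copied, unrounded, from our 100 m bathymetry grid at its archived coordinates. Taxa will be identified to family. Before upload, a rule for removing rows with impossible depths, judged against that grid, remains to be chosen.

Comments. These observations lie exactly on the proposed limit, where slight disagreement between independent measurements can fail good data. That is probably why pixel filtering can discard half of aggregated records with depths, while a coarse contour check rejects very few. Results vary, so with independently measured depths you should check both rates separately.

Here there is no second measurement to disagree. Each depth is the pixel's own value, so a correctly merged row equals its limit and passes. The ordinary rule will do.

1. Look up the pixel at each row's archived coordinates.
2. Remove rows strictly deeper than it.
3. Upload the rest, describing depths as grid-derived.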